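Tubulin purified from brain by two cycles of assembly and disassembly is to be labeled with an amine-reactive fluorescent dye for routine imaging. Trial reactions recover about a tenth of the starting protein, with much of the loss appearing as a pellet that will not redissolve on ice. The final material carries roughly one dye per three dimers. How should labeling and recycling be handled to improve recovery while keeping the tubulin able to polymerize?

The likeliest problem is tubulin denaturing during labeling. Label it as assembled microtubules, which protects the assembly contacts, and use milder conditions. One dye per three dimers is enough for routine imaging.

Polymerize at 5 to 10 mg/mL in BRB80 with 4 mM MgCl2, 1 mM GTP and 33% glycerol for 30 minutes at 37 °C. Pellet through warm 60% glycerol in 0.1 M HEPES, pH 8.6, 1 mM MgCl2 and 1 mM EGTA, then resuspend in a small volume of that buffer with 40% glycerol. Try a fivefold dye excess for 15 to 20 minutes at 37 °C, mixing immediately and keeping DMSO below 5%. Quench with potassium glutamate and pellet through warm BRB80 with 60% glycerol.

Rinse away the glycerol, which hinders disassembly. Gently homogenize in ice-cold 50 mM potassium glutamate, 0.5 mM MgCl2, pH 7, leave for 30 minutes and clarify cold. Restore assembly conditions, cycle once more above 5 mg/mL, and snap-freeze in BRB80. Recovering 25 to 35% is respectable.

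Run a small solvent-only reaction alongside. If only the dyed sample precipitates, use less dye or a sulfonated one. If both do, shorten the time at high pH and recycle the starting stock in high-molarity PIPES to remove inactive tubulin and associated proteins.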